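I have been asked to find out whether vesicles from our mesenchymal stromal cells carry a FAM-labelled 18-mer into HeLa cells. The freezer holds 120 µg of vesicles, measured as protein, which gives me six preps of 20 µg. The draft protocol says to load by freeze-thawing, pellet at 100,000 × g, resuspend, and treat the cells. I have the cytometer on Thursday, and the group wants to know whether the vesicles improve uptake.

The pelleting step worries me. With only 20 µg, one ultracentrifugation could remove nearly all the vesicle-associated signal, probably through poor recovery, and I would wrongly call the carrier inactive. Evidence for this is limited, but nobody has verified our recovery, so I will leave the free oligo in and measure what it contributes.

I will mix each prep with 1 nmol of oligo in 20 µL of Opti-MEM. Three times over, I will freeze it in liquid nitrogen, hold it at −80 °C for 10 minutes, thaw at 25 °C, and shake at 700 rpm for 10 minutes. The entire mixture then goes onto 100,000 cells in a final 250 µL of medium with vesicle-depleted serum.

My key control gets the full 1 nmol without vesicles, also 4 µM, because most oligo probably stays free. I also need untreated and lipofected wells.

After 4 hours I will wash the cells, run them, and report vesicle-well fluorescence minus free-oligo fluorescence, alongside percent positive. An excess will not prove encapsulation or cytosolic delivery.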